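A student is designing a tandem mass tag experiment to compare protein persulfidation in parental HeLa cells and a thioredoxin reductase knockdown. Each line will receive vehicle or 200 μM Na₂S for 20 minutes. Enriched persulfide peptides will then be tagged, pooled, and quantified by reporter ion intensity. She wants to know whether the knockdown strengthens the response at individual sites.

Site-level persulfide measurements can stay almost entirely flat after a short exposure to a sulfide salt, even when polysulfide or hours of a slow-release donor would raise most of them.

**Question 1. Why might her design fail to answer her question?**

If neither line responds, she has no responses to compare. Sulfide cannot directly modify reduced thiols, so adding it does not guarantee induction. Plentiful identifications would prove nothing, because untreated cells supply those too.

**Question 2. What should she run first?**

She should test both lines with vehicle, her Na₂S pulse, and 200 μM Na₂S₄ for 30 minutes. She should normalize to unenriched input, since equalizing the enriched channels would erase a broad rise. A shift with Na₂S₄ alone supports a lack of detectable sulfide response. Two flat results call for checking reagents, enrichment, and normalization.

**Question 3. Can she assume that Na₂S will fail?**

No, because findings vary between labs. Treatments lasting 1 to 24 hours can clearly increase total persulfidation in some cells, and the cause of the discrepancy is untested. She should try several durations and measure total signal in matched cultures.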